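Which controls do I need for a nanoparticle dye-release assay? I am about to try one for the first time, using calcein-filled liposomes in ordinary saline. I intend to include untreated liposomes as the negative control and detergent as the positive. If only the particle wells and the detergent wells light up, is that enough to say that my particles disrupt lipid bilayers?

You also need particle and blank wells without NaCl. Your present layout cannot distinguish particles acting alone from particles acting with salt. Fluid phosphocholine liposomes lose dye rapidly to 10 nm citrate-stabilised gold in saline, yet stay almost completely sealed with only the gold or only the salt. For other particles and lipids the matter is unsettled, so include the comparison by default.

Sucrose works as the substitute. With 50 mM calcein in 3 mM citrate at pH 6.5 inside, remove free dye on a gel filtration column run in 500 mM sucrose and 3 mM citrate. Split that preparation between sucrose and saline, both adjusted to the measured internal osmolarity, and plate each in triplicate with and without particles.

Monitor emission at 514 nm with 494 nm excitation. Finish with 10% (v/v) Triton X-100, allowing 30 minutes for the maximum. Subtract the matching blank and scale to that maximum.

Leakage confined to saline is salt-dependent, and leakage in both media does not need added salt. Put all four conditions on your first plate and state the medium alongside each release value.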